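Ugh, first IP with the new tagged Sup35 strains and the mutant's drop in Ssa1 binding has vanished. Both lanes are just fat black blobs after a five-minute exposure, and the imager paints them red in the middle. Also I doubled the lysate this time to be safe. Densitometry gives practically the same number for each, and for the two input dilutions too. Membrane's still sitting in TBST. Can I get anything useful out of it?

Yes, very likely. The red means the detector is saturated, so those matching numbers say nothing about Ssa1 binding. Your two input dilutions also reading the same confirms that this exposure can't measure a difference.

Keep the membrane wet, at 4°C if it has to wait, and don't strip it yet. Rinse, add fresh ECL, and take a series from about 0.5 to 60 seconds with binning off. Quantify the raw file from the longest exposure with no saturated pixels in the bands you need, subtracting local background.

The input dilutions are your test. A twofold dilution should give about half the signal, and the IP bands should fall within the range they cover.

- If the dilutions scale properly and bracket the IPs, the blot is usable. Probe for Sup35 or its tag and compare Ssa1 per unit of captured Sup35, keeping that signal unsaturated too. The two run fairly close together, so strip between probes if they overlap.
- If even the shortest exposure saturates, or the bands have hollow centers, wash and use a less sensitive substrate. Hollow or brown bands mean there is enough HRP to exhaust the substrate locally.
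- If the red disappears but the dilutions still read alike, the membrane or antibody signal is saturated, and you need to rerun with less.

For a rerun, use any leftover eluate at a quarter, an eighth and a sixteenth of this load, beside a four-point twofold input series. Dilute the secondary about fivefold further if the signal appears instantly, or use fluorescent secondaries for a wider linear range. For the next IP, go back to your original lysate amount, and include an untagged control because Ssa1 sticks readily to beads.

If the mutant still matches wild type in a linear exposure, then compare tagged and original strains side by side by SDD-AGE to see whether tagging changed the aggregates. So far, nothing suggests you've lost the effect.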